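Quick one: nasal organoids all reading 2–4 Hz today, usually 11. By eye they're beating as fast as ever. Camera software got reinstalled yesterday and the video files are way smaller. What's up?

The reinstall has most likely reset your frame rate. Sampling too slowly makes fast beating read as slow: at 15 frames per second, 11 Hz appears as 4 Hz. Fewer frames would also explain the smaller files.

Compare the frame count of a timed recording with an old file. Restore your previous settings, or use at least 100 frames per second, exposure under 10 ms and no compression, then re-record one well.

If the frame count is unchanged, check the rate your analysis uses, because 120 frames per second read as 30 turns 11 Hz into about 3. Those videos just need reanalysing with the true rate, whereas undersampled ones need recording again. Save the working settings as a preset.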